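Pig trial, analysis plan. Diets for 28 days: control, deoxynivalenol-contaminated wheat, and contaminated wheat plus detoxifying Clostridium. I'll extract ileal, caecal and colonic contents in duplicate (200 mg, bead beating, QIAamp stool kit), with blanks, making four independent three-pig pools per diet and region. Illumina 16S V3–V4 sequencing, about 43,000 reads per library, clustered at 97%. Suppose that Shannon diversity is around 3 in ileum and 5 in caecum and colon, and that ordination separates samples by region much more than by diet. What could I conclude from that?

The ileum has rapid transit, more bile and oxygen, and usually a few dominant groups such as lactobacilli. The caecum and colon support dense, varied communities of anaerobic fermenters. Shannon values of about 3 and 5 fit that biology. Roughly 43,000 reads is ample for this index, and shared extraction methods with clean blanks make a technical origin for so large a gap unlikely.

Does weak separation by diet mean that diet did nothing? No, because regional differences will occupy the leading ordination axes and can hide smaller shifts. Diet needs testing within each region, for example by PERMANOVA, with the pool as the replicate. Four pools per diet will reveal only fairly large effects, and one added Clostridium could detoxify deoxynivalenol without changing overall composition much.

I could conclude that the large intestine is more diverse than the ileum, and that gut region shapes community composition much more than these diets do over 28 days. Smaller dietary effects remain possible, and this pattern alone says nothing about whether detoxification worked.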